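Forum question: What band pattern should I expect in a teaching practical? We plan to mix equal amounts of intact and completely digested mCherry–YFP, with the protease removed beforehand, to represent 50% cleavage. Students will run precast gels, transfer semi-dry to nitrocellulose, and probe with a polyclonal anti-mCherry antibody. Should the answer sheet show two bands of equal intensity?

Best answer: Further cutting after mixing is no concern, as the protease is gone. But your prediction assumes that two distinct proteins survive the procedure and report their presence equally well. Wherever that fails, a half-and-half mixture looks lopsided. Here the free mCherry band may be much the fainter, conceivably because it transfers badly, and students would conclude that the mixture was mostly intact.

Anti-mCherry band ratios can seriously understate cleavage. The evidence is too slight to predict your exact value, so measure it before printing the sheet. Run equal amounts of your two stocks in separate lanes of one membrane, and divide the digested stock's signal by the intact stock's to get k. If k were 0.1, for example, your mixture would read about 9%. Have students correct their product signal P and intact signal U with P/(P + kU), which should bring them back to about 50%.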